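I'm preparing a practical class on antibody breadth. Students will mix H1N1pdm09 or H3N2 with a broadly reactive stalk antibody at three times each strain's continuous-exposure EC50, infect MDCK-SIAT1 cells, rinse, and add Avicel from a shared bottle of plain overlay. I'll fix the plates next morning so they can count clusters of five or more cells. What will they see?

They'll be scoring growth that mostly happens after the treatment has gone. Any share of an inhibitor's effect that comes from restraining that growth disappears with it.

Here the rinse leaves spread unrestrained, which is probably where a stalk antibody does much of its work. I expect disappointing inhibition of both strains, and students concluding that broad antibodies barely function.

The overlay can matter far more than the premixing. The evidence covers just one antibody, but its EC50 rises about tenfold without the overlay dose and barely moves without preincubation. That would swallow my threefold margin. I'll prepare treated overlays, with the full antibody concentration in 0.5% Avicel, and rehearse continuous, overlay-only and washout versions in triplicate. If the first two match, students can simply adsorb virus for an hour and then add the treated overlay.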